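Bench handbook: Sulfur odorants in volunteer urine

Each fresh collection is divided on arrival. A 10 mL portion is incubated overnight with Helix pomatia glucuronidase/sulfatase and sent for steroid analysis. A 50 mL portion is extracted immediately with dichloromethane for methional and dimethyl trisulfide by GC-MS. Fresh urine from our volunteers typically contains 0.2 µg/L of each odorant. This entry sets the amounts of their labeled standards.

Spikes are usually matched to fresh concentrations, which fails when snail enzyme treatment raises these odorants tenfold or more despite their lack of obvious conjugation sites. Here only the steroid portion receives enzyme, so ordinary matching is correct.

1. Add 10 ng of each standard, because 0.2 ng/mL × 50 mL is the expected analyte amount.
2. Calibrate from 1:5 to 5:1 analyte to standard, so that typical samples fall in the middle.
3. Repeat outlying samples with an adjusted spike, because volunteers differ.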